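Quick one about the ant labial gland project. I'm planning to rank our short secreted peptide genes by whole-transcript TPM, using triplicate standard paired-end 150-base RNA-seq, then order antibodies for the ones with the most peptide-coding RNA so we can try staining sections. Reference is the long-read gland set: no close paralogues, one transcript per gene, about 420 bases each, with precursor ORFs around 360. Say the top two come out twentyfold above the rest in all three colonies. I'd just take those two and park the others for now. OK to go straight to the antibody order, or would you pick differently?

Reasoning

A twentyfold lead in three colonies would ordinarily settle which genes to pursue. For it to mislead me, whole-transcript TPM would have to be counting something other than peptide-coding RNA, or distorting these genes very unequally.

The first route I can imagine is a pile of reads from a long untranslated region or an overlapping noncoding RNA, credited to a gene whose coding portion is scarce. Here, though, the ORF occupies about 360 of 420 bases, leaving only about 60 outside it. A 150-base read lying within that transcript must include substantial coding sequence. The long-read gland reference, with one transcript per gene and no close paralogues, also leaves little room for isoform confusion or misassigned reads.

What about their shortness? A 420-base transcript is not much longer than a typical library insert, so size selection can lose fragments and the effective length correction becomes touchy. That could matter when comparing these genes with long ones, but the candidates are all about the same length and should share most of the bias. Differences in GC content or amplification could shuffle close neighbours, yet I would be surprised if they manufactured a twentyfold gap. Agreement across colonies makes one odd sample an unlikely explanation as well.

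Abundant RNA does not guarantee good staining, since a precursor may be processed and its product secreted quickly. Still, the stated aim is to choose the genes with the most coding RNA and try them, and nothing here suggests that the lower candidates would stain better.

I am confident that the ranking is good enough for this decision. I would take those two, park the others and go straight to the antibody order, choosing antigens from the predicted mature peptides as usual.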